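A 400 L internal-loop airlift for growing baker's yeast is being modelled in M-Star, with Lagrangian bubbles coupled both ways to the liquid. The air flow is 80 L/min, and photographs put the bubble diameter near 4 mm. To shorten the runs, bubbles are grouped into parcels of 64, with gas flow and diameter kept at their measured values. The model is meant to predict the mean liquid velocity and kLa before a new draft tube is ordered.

Set the third-law coupling exponent n to 1. The reason follows from how the liquid gets its momentum.

Suppose the vessel holds B bubbles, each exerting a force f, for a total of Bf. Grouping them by N leaves B/N parcels. The solver gives each a force N^n f, so the total becomes

F = (B/N) × N^n f = Bf × N^(n−1).

This is independent of N only when n = 1. M-Star has defaulted to 0.5, so check your version. At that value, 64 bubbles push like eight, although gas flow and diameter are correct. Nothing else drives an airlift, so expect to lose about half the velocity.

Interfacial area, however, still counts every bubble, and slower circulation retains gas longer. Thus kLa barely moves and cannot reveal the error.

With n = 1, compare time-averaged velocity, holdup and kLa separately against an N = 1 run. At industrial scale, full coupling can concentrate too much force in single cells, so watch for an unstable surface and gas fractions above one.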